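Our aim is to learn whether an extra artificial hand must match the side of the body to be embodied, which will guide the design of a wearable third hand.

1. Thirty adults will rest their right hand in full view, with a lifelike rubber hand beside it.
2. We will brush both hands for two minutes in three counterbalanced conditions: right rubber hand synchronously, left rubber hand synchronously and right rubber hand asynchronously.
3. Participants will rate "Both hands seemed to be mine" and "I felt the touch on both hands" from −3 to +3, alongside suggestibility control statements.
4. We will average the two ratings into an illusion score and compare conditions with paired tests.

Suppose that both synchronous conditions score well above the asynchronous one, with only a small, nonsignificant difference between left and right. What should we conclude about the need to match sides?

Both synchronous conditions beating the asynchronous one would suggest that timing matters, but the design decision rests on the missing difference between left and right. I need to ask whether that difference could have appeared.

Two minutes of brushing is probably enough for ratings to level off in most responsive people. A matching hand might be accepted within seconds and a mismatched one only after sustained stroking, yet both could finish with similar scores on a bounded scale. That would matter for a wearable hand, which will rarely receive such perfectly matched touch. Still, slow acceptance would be acceptance, so this limits a claim of equal ease without explaining away a high score for the left hand.

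What the score means troubles me more. A left rubber hand beside a real right hand makes an ordinary pair, and the outline does not say where the real left hand is. If it is out of sight, participants might adopt the rubber one as their own left and endorse "Both hands seemed to be mine" without feeling any extra limb. Averaging adds another ambiguity, because touch can be referred to something that is not felt as part of the body. Strong agreement about touch could lift the score while ownership stays near zero or below.

Counterbalancing makes order an unlikely explanation, and low ratings on the control statements would argue against general agreeableness. Neither resolves those ambiguities. There is also no asynchronous left condition, so the left hand's advantage is measured against a different object. And thirty participants give good power only for a paired difference of about half a standard deviation or more, leaving room for a modest cost of mismatching.

I would conclude that a mismatched hand can draw similar combined ratings after two minutes of brushing, while the need to match sides for an extra hand remains unresolved. I am fairly sure the result would not justify dropping that design constraint. Before running the study, I would make ownership its own outcome, with a prespecified equivalence margin, and keep the real left hand visible while asking whether participants feel they have three hands.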